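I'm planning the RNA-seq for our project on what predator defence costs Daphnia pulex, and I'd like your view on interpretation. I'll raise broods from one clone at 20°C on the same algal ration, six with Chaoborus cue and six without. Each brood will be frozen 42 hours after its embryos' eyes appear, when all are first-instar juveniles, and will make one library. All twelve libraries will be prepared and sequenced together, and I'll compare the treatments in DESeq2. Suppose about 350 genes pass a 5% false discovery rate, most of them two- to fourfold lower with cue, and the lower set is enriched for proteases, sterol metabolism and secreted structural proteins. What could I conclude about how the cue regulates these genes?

Your embryos share a clone, temperature and ration, so genotype and food supply are unlikely explanations. Starting the clock at eye appearance also aligns them well at that moment. Over the next 42 hours, though, they finish embryogenesis, leave the brood chamber, begin feeding and move towards their next moult. If the cue speeds or slows any of that, the groups reach the freezer at different developmental points.

Their all being first instars doesn't settle this, because an instar spans a whole moult cycle. Cuticle proteins are made in bursts, proteases digest the old cuticle and rise with feeding, and sterol handling accompanies both digestion and moulting hormone production. An offset of a few hours could plausibly give twofold to fourfold differences in exactly your categories.

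Each brood then becomes one library. Pooling siblings won't average away an offset they share, although it does give you six proper replicates per treatment. Processing everything together makes a batch effect unlikely, and 350 genes are too few to seriously upset DESeq2's normalisation. The false discovery rate limits chance findings, but a consistent timing shift produces real differences that would pass it comfortably.

You could therefore conclude that cue exposure lowers these transcripts' relative abundance in whole animals 42 hours after eye appearance. You couldn't yet say that it represses them, or that they reveal a cost of defence. The same expression programme, running slightly earlier or later, could give the same list.

I would replace the single harvest with a short series spanning the first instar in both treatments, keeping some siblings alive to time release and the next moult. Compare expression at matched fractions of that interval, and treat only differences that survive alignment as candidates for regulation beyond timing. I'm confident the present design cannot separate these explanations, and I suspect timing would account for much of your list, though that remains an expectation.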